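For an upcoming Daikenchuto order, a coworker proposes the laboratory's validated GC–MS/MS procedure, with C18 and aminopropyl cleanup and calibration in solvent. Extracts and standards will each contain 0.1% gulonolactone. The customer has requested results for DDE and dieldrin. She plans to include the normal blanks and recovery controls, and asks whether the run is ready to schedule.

Her plan is sound. This combination of herb, cleanup and protectant does underestimate paraoxon-methyl and fenchlorphos oxon by about half against solvent standards, so an order for those would call for a spiked-extract comparison and a verified calibration. This order covers DDE and dieldrin. Both are stable organochlorines with small matrix effects and preparation losses in this procedure, and solvent standards with protectant suit them. Schedule the run with her normal controls and report from the solvent curve.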